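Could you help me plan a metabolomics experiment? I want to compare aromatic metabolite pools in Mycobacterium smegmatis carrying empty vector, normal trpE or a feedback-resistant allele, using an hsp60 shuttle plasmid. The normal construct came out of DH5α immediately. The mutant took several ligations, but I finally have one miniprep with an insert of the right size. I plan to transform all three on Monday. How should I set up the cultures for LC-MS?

An easy wild type and a lone, hard-won mutant are what you get when E. coli selects against an insert. Because hsp60 works there, unregulated TrpE may disturb chorismate metabolism, even in LB and without its partner subunit. Your survivor could be inactive, making feedback resistance appear to have no metabolic effect. This explanation has limited support, so sequence that clone's promoter and whole gene.

Meanwhile, rebuild the strain without E. coli. Desalt a fresh directional ligation into water and electroporate M. smegmatis with it (0.2 cm gap, 2.5 kV, 25 µF, 1,000 Ω). Spread all the recovered cells on 25 µg/mL kanamycin and wait three to five days. Identify candidates by junction PCR, then digest and sequence promoter-to-end amplicons from those colonies, with no return trip through DH5α.

Before booking the instrument, confirm in tryptophan-free medium that the mutant tolerates fluoro-anthranilate better than both controls. Then grow independent verified transformants in that medium without the analogue, harvest at matched density, quench quickly and randomize the injection order.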